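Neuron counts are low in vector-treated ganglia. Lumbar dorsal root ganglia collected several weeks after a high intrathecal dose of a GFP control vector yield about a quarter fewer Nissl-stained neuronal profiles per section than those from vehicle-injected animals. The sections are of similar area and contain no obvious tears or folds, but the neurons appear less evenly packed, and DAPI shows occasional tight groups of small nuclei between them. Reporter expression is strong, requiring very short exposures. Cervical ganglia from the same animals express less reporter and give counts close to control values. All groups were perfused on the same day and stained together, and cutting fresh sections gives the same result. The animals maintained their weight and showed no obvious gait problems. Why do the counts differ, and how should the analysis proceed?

The likeliest explanation is real neuron loss from vector toxicity. High transgene expression can kill DRG neurons, particularly with AAV, and GFP is not inert. The clusters of small nuclei are probably Nageotte nodules, where satellite glia and macrophages replace dead neurons. Sparing of the weakly expressing cervical ganglia fits, and normal weight and gait do not exclude sensory neuron loss.

Two things could exaggerate the deficit. Some intensely GFP-positive survivors may have lost their Nissl staining and gone uncounted, and shrunken neurons appear in fewer sections. Your controls make a processing fault unlikely.

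I would proceed in this order.

1. Overlay the Nissl outlines on unsaturated GFP images and tally missed cells with neuronal size, shape and a visible nucleus. Record the clusters of small nuclei separately. Recount a subset by hand with beta-III tubulin or PGP9.5, remembering that injury can weaken these too. If the deficit disappears, the neurons were being missed. If it persists, loss is more likely.
2. Stain adjacent sections with H&E for nodules, ATF3 for injured survivors, and Iba1 or CD68 for macrophages, and score them blind. Include vehicle and cervical ganglia. Negative cleaved caspase-3 staining would not exclude earlier death.
3. Count blind at matched spinal levels, sampling systematically through each ganglion with the animal as the replicate. Use an optical or physical disector if possible, since measuring loss requires stereology. Otherwise, count only profiles with a nucleolus and report soma sizes.
4. If the result remains uncertain, examine dorsal roots, sciatic nerve or dorsal columns for axonal degeneration, which gives evidence independent of soma counts.

Report neuron number, nodule frequency and percent GFP-positive separately. Give that percentage both from Nissl outlines alone and with the missed GFP-positive neurons added to the positive and total counts. Either way, it describes survivors and may underestimate the original transduction, so avoid normalizing the deficit away. Compare any experimental vector with both vehicle and GFP groups, since this control may have its own sensory phenotype.

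For the next cohort, test three- and tenfold lower doses or a weaker promoter, with an earlier collection point. Immune responses or the preparation could also contribute. A dose-matched, non-expressing vector will help separate expression from capsid or preparation effects, and it is worth checking the lot's titer and endotoxin.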